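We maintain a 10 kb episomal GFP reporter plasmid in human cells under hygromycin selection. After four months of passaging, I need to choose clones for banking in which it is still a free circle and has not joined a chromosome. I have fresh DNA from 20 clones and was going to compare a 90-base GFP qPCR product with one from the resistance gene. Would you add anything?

I would extend the measurement around the whole plasmid. The circle can open almost anywhere that selection permits, and your GFP count will fall only if those particular 90 bases are split or lost.

Use the resistance cassette as the reference, since selection favours keeping it. Cover all the remaining sequence, backbone included, with slightly overlapping 1–2 kb amplicons, and make the reference about as long. Run the probe assays in separate wells with extra extension time, checking each one's efficiency on its own plasmid dilution series.

For every clone, divide each amplicon's copies by the reference copies and judge by the lowest value. A mean would hide a single damaged segment. Set aside clones that fall reproducibly below the range for intact plasmid mixed with parental cells and extracted alongside them.

This approach is borrowed from HPV testing, and its accuracy for your vector is unknown, so check several clones by junction sequencing. A drop could also reflect a deleted circle, while plentiful free plasmid or full-length tandem insertions can leave every ratio normal.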